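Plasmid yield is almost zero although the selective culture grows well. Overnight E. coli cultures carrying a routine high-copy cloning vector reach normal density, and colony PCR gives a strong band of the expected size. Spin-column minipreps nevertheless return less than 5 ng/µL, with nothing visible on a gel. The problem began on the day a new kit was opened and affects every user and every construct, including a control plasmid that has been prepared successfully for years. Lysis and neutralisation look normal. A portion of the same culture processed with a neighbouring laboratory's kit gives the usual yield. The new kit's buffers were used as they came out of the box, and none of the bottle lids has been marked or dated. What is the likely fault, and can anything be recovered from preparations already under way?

Almost certainly, nobody added ethanol to the new kit's wash buffer concentrate. Without it, the wash strips the plasmid off the column.

1. Check the bottle for a low fill level and no alcohol smell. Add the volume of 96 to 100% ethanol stated on the label, scaled down for any concentrate already used. Avoid denatured alcohol.
2. Check whether any other buffer needs alcohol and whether the RNase A has been added, then mark and date the lids.
3. Split one cleared lysate between two columns, washing one with your corrected buffer and one with your neighbours'. If both fail, warm away any precipitate in the neutralisation or binding buffer and retry, then ask the supplier to replace the lot.

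Anything not yet washed is recoverable. Freeze pellets, refrigerate cleared lysates, and wash loaded columns with corrected buffer. Neutralise anything sitting in lysis buffer now, since prolonged alkali denatures plasmid irreversibly.

For columns already washed, the DNA is in the wash flow-through. If you kept it separately, add 0.1 volume of 3 M sodium acetate and 0.7 volume of isopropanol, spin at full speed for 20 minutes, and rinse with 70% ethanol. Otherwise, repeat from the culture. For an irreplaceable construct, transform a few microlitres of the failed eluate, which often contains enough to give colonies.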